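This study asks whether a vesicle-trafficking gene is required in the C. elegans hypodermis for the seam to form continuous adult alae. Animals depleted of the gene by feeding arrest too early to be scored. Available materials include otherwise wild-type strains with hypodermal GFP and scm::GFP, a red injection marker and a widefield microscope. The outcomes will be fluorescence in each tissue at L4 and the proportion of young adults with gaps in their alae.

Knockdown will use an intron-spaced hairpin under dpy-7syn1, chosen because the unmodified promoter is slightly active during seam divisions. RNAi transport will be left intact. We will not presume that the seam is also depleted, since strong hypodermal silencing can coexist with undiminished seam fluorescence, and presuming otherwise would obscure where the gene acts.

Confinement will be assessed first, using a GFP hairpin at the same injection concentration. Non-carrier siblings will define one exposure per tissue. Each carrier will be graded as having absent, reduced or unchanged signal in each tissue. The driver will pass if hypodermal signal falls while seam grades resemble those of siblings.

This control is required because evidence for sparing is limited and other laboratories report mixed outcomes. Any seam dimming will trigger a repeat in sid-1 mutants, with recovery attributed to transport and persistence to probable promoter leakage.

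We will then compare alae gaps between carriers of the gene-specific hairpin and non-carriers, recording arrest and sterility separately. Excess gaps in otherwise healthy carriers will support a hypodermal requirement, although slight seam knockdown will remain possible.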